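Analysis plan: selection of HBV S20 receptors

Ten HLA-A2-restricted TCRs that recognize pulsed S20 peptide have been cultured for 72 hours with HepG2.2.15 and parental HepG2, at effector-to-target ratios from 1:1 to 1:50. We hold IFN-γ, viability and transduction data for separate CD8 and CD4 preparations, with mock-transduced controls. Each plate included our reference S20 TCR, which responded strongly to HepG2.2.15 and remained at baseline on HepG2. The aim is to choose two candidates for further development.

A quick ranking by the highest IFN-γ value could reward better transduction or reactivity to HepG2 itself. The analysis will therefore use full titrations, TCR-positive cell counts and the antigen-negative control.

Excluding nonresponders on a single line would be unsafe if that line had never been shown to present their epitope. S172 receptors, for example, can miss HepG2.2.15 yet recognize targets with more envelope or another cell background. Our reference receptor recognizes S20, as the candidates do, and responded specifically on every plate. HepG2.2.15 is thus an informative target for this selection, and no additional screening lines are needed.

1. We will express each effector dose as TCR-positive cells per target, multiplying total T cells by the transduced fraction and dividing by the number of targets.
2. We will subtract the matching mock value from each IFN-γ reading. Percentage killing will be 100 × (1 − viability with candidate cells / viability with mock cells), calculated separately for each line.
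3. Any candidate that reacts to parental HepG2 will be excluded.
4. Any candidate whose CD8 cells remain at mock levels on HepG2.2.15 in both readouts throughout the titration will be excluded for nonrecognition.
5. The remainder will be ranked by how well killing and IFN-γ persist as effectors are diluted. Activity in CD4 cells, which indicates coreceptor independence, will separate close candidates. Multimer staining will not determine rank, because it can disagree with function.
6. The top two will be confirmed on infected, differentiated HepaRG expressing HLA-A2. Hydrocortisone will be withdrawn when T cells are added, and cultures will end at about two days because the targets tolerate this poorly.
7. We will report IFN-γ, ALT release, HBeAg and viral DNA. DNA will be given per well, since T cell proliferation distorts per-cell values.

These results will support candidate selection but will not establish presentation in patients' hepatocytes.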